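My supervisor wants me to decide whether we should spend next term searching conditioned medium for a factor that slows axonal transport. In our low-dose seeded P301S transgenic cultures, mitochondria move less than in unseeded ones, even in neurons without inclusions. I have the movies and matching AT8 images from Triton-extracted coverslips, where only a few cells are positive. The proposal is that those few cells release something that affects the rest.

The neighbours were called negative after Triton extraction. That treatment can erase widespread seed-induced AT8 staining, so these cells might have tau pathology of their own. Before hunting a factor, I need to know whether apparently unaffected neurons also have slow transport. Support for this hidden staining is limited, labs disagree, and its link to dysfunction rests on network correlations, so I must test it for transport myself.

1. I'll pilot seeded and unseeded P301S cultures, fixing in detergent-free 4% paraformaldehyde before permeabilising and staining for AT8 and a neuronal marker. If few cells are negative, I'll seed more lightly or incubate for less time. Relying on unseeded cultures alone wouldn't settle cell autonomy.
2. I'll film transport in P301S and wild-type neurons, each with and without seeds.
3. If AT8 distinguishes the pilot groups, filmed coverslips stay unextracted, and extracted sisters confirm insolubility. Otherwise, I'll call inclusions blind by MC1, pFTAA or extraction and skip steps 5 and 6.
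4. I'll image somata and neurites at high and low exposures, matched across conditions.
5. Identically processed unseeded P301S neurons will set limits for somatic intensity, neuritic intensity and puncta density, provisionally at their 95th to 99th percentiles.
6. Without seeing transport values, I'll sort cells into inclusion-bearing, early-pathology (diffuse or punctate signal above baseline only) and apparently unaffected. The last requires baseline signal in the soma and all traceable processes, including the filmed axon.
7. I'll compare classes within coverslips, try other thresholds, and compare negative neighbours with unseeded P301S neurons. If the pilot worked, I'll also relate transport to continuous AT8 burden.

If slowing is confined to cells with their own staining, the case for a released factor weakens. If apparently unaffected cells are slow too, the search becomes more reasonable, although undetected pathology or altered network activity could still explain it.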